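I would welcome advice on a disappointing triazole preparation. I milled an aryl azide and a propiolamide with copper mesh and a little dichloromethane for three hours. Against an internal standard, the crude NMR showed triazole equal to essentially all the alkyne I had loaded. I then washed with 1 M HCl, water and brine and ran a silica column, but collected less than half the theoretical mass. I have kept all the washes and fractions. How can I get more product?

Poor yields over mesh can come from the milling itself, particularly when bulky partners get only a few hours and no sodium ascorbate. In that case, the crude mixture is short of product. Your crude spectrum already accounts for the alkyne as triazole, so the copper did its job. Neither a reductant nor a longer run has anything left to convert.

Treat this as an ordinary recovery problem. Start with the acid wash, since a product with a basic group can move into that layer. Neutralize a portion, extract it, and check the extract by TLC or LC-MS. Examine the other washes, any solid at the interface, and the drying agent as well. Next, check the fractions on either side of your product and flush the column with a more polar eluent. Two-dimensional TLC will help show whether the compound decomposes on silica.

On the next batch, keep the milling conditions and assay a known fraction after each purification step. Then change the step at which the amount of triazole drops.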